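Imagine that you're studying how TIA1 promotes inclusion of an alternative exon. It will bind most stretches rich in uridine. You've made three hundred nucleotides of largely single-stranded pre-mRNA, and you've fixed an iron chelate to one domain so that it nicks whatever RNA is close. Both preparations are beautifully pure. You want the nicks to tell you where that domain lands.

An unfussy protein is facing a long, bare RNA, so it can land and cut almost anywhere. Give it competition. Add 9% splicing-competent nuclear extract, with 1 mM ATP and 20 mM creatine phosphate, and use about 1 µM conjugate for 0.1 µM RNA. Yes, extract mops up radicals. But its proteins probably cover the weak sites, so your real cuts can emerge more clearly. We have only limited, qualitative evidence, so try it both ways, vary the conjugate, and see which reproducibly gives more cleavage relative to a matching cysteine-free control.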